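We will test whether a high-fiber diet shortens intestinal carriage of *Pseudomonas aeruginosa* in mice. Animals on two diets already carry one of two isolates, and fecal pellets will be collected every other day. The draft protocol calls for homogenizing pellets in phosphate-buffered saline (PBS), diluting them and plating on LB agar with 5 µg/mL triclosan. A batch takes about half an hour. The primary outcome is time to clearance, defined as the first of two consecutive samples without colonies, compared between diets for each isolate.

A colony count measures the cells that can grow on a particular agar after particular handling. About 30 minutes in PBS can leave normally resistant *P. aeruginosa* alive but much less able to form colonies on LB-triclosan agar. Fecal counts can be tenfold or more too low for one isolate and correct for another. The loss also appears to depend on plating density, so no fixed correction will work. Under the draft protocol, a mouse still shedding bacteria could be recorded as cleared.

We will therefore keep PBS and change the plates to Vogel–Bonner minimal (VBM) agar without triclosan, which selects by metabolism.

1. Before sampling, we will process three independent cultures of each isolate in both PBS and LB broth, at our real timing and temperature, and plate them on VBM and plain LB. We will require a ratio of VBM to plain LB counts near one after PBS. Evidence for the effect comes from one laboratory and is thin for feces, so this check is necessary.
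2. We will plate feces from uncolonized mice on each diet to confirm that VBM suppresses background organisms.
3. Each weighed pellet will be homogenized in 1 mL of PBS and diluted serially, 20 µL into 180 µL. We will plate the undiluted homogenate and several dilutions.
4. We will confirm that counts fall about tenfold per dilution and repeat any series that does not.
5. We will calculate CFU/g as colonies × dilution factor × homogenate mL ÷ (plated mL × pellet grams). Entering one colony at the lowest dilution gives the detection limit.
6. Clearance will be assigned from VBM plates only. We will compare diets within each isolate by a log-rank test, censoring mice that remain positive at the end.

If triclosan plates become necessary, LB broth will replace PBS at every step. We will first validate that route in feces, working quickly with cool samples to limit growth.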